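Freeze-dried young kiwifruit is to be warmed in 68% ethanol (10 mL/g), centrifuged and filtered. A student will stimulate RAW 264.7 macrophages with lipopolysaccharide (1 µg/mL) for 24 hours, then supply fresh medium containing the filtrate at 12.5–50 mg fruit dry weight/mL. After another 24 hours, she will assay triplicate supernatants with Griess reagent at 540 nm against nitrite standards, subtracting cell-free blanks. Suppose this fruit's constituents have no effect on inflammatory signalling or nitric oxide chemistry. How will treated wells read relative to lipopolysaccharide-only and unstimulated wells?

The ethanol needs following through the preparation, because neither centrifuging nor filtering removes it. At 10 mL per gram, the filtrate represents about 100 mg of fruit per mL. Reaching 12.5–50 mg/mL therefore means making the medium one eighth to one half filtrate, which gives roughly 8.5–34% ethanol. Macrophage cultures are normally kept below about 0.5–1%, and a few percent for a day is damaging. Incidental evaporation will not close that gap, especially as the upper doses kill within minutes. Fruit acids and dilution of the medium add stress, but are secondary.

The medium change matters too. It discards the nitrite made during the first 24 hours, so the reading depends on what the cells make afterwards. Lipopolysaccharide-only cells already contain induced nitric oxide synthase and will keep producing, while dead cells will not. Cell-free blanks correct for extract colour but cannot reveal this loss.

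Treated wells should therefore read far below the lipopolysaccharide-only wells, near or even below the unstimulated ones, probably at every dose. Any residual production would be at the lowest dose. This will resemble powerful anti-inflammatory activity even though it comes from solvent killing the cells.

Have her evaporate the ethanol and redissolve the extract in medium or a vehicle kept to about 0.1% final, checking the pH. She should include stimulated cells with matched vehicle and measure viability alongside nitrite. With the solvent removed and the cells healthy, an inactive extract should read the same as lipopolysaccharide alone.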